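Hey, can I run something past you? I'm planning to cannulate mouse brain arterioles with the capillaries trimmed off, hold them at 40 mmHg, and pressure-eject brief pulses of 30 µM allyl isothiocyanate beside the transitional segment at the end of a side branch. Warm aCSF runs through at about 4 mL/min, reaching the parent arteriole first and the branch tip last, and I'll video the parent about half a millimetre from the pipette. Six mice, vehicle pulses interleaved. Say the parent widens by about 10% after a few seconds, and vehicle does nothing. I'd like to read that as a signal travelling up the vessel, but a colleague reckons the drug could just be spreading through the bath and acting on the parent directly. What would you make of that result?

The colleague's explanation requires an active concentration of allyl isothiocyanate to travel half a millimetre upstream within a few seconds. With a diffusion coefficient of roughly 1,000 µm² per second, a small molecule spreads about 100 µm in that time, and needs on the order of two minutes to cover 500 µm. Meanwhile, 4 mL/min through a typical chamber cross-section of 20 to 50 mm² gives a rough flow speed of 1 to 3 mm per second, directed away from the parent. Even if flow near the vessel were ten times slower, it would overwhelm upstream diffusion. A brief 30 µM pulse also dilutes steeply as it spreads.

The ejection itself could carry drug farther, since a strong jet aimed at the parent, or an eddy behind a cannula, can move fluid against the main flow. Vehicle pulses would exclude a mechanical response but would not reveal this transport. However, a small puff loses momentum quickly, and it would have to cross the whole gap against the current, consistently across six preparations. That is unlikely with gentle pulses aimed across or down the stream. One dye pulse at the same settings would show where the plume goes.

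The result is best read as a conducted dilation, initiated at or near the transitional segment and travelling along the vessel wall to the parent. A delay of a few seconds fits local activation, conduction and smooth muscle relaxation, whereas bath spread fits poorly with both the timing and the flow direction. The experiment can proceed as planned. For a direct demonstration to the colleague, moving the pipette into open bath at the same distance downstream of the parent should abolish the response. Attributing the effect specifically to TRPA1 would be a further claim, requiring an antagonist or knockout.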